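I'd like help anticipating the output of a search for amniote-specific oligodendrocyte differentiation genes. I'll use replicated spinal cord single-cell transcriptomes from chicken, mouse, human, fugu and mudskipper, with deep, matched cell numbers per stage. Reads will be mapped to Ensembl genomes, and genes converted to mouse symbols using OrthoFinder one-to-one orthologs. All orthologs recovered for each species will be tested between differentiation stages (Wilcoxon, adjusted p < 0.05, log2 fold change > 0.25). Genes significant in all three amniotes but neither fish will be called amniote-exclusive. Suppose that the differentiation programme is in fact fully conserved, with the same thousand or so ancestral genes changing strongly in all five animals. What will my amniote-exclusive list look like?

Let's follow one conserved gene's transcript from a differentiating fugu oligodendrocyte to our final table. It rises with differentiation, then waits inside the cell through dissociation and capture. Stress could blur its signal, but would have to erase a strong stage difference in both fish while sparing all three amniotes. With deep, matched sampling, that should be uncommon.

So our transcript is sequenced, and now it needs a mouse name. Fugu and mudskipper both descend from the teleost whole-genome duplication. If our gene kept both copies, its relationship to mouse is two-to-one, and the one-to-one filter discards it. The same happens if annotation or orthology assignment fails. It is changing strongly in the cell, but we never test it. Because we test each species' own ortholog set, our rule then treats "never tested" as "not significant". Meanwhile, its chicken, mouse and human counterparts usually pass straight through.

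Does requiring absence in both fish rescue us? It helps with independent annotation gaps, but these fish share the duplication and many of the retained pairs. Roughly 15 to 25% of ancestral genes remain duplicated in a typical teleost, and developmental regulators are well represented among them. If, as a rough estimate, 800 of our thousand genes are recovered in all three amniotes and 10 to 25% of those lack a one-to-one match in both fish, we get 80 to 200 false calls.

We should therefore expect a substantial list, on the order of one or two hundred genes, with convincing differentiation functions and no true amniote specificity. It will mainly contain teleost duplicates and missing orthologs. To fix it, we restrict the comparison to genes testable in all five species, or use orthogroups and examine every fish copy. We label missing genes as unassessed and require evidence of a smaller stage effect in fish. Under full conservation, the list should then shrink to almost nothing.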